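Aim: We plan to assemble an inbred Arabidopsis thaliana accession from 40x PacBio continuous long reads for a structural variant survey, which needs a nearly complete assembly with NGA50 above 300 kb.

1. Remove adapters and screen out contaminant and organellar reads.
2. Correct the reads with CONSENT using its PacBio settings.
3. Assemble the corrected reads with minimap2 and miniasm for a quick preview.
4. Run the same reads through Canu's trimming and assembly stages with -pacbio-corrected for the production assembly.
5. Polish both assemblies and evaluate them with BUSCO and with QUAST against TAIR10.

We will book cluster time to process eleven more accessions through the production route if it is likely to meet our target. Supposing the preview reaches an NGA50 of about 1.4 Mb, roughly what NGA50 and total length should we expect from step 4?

The preview and the production assembly share their reads, but they ask very different things of them. Minimap2 and miniasm can assemble even raw long reads, so a polished preview with an NGA50 of 1.4 Mb tells me little about how well the correction worked. Canu, told that the reads are corrected, by default accepts overlaps with only about 4.5% disagreement. Both reads contribute errors, so each needs to be roughly 98% accurate.

Several other worries seem settled. The accession is inbred, so heterozygosity should not fragment the graph. Real differences from TAIR10 will break alignments, but they affect the preview too and evidently allow an NGA50 well above 300 kb. The preview also shows that read length and coverage are adequate.

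That leaves residual error. CONSENT builds consensus in windows along each read, and poorly supported stretches can remain noisy. Starting from real continuous long reads with perhaps 10 to 15% error, I would not count on it consistently reaching the accuracy Canu assumes. If even 3% remains, two overlapping reads disagree at about 6% of positions. Canu would reject many true overlaps, and its trimming stage would then shorten or discard the unsupported reads. With only 40x to begin with, that risks losing whole regions as well as contiguity, and polishing cannot restore regions that were never assembled.

I therefore would not carry 1.4 Mb over to step 4. My expectation is an NGA50 below 300 kb, perhaps tens of kilobases, and a total length noticeably short of the roughly 120 Mb wanted. If less than half the reference is covered, NGA50 would be undefined. I am only moderately sure of that outcome, because a small change in accuracy near the threshold could change it greatly, but I am sure the preview cannot justify the booking.

I would give Canu the screened, uncorrected reads with -pacbio-raw so that it performs its own correction, and book the other eleven accessions once this one meets the target.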